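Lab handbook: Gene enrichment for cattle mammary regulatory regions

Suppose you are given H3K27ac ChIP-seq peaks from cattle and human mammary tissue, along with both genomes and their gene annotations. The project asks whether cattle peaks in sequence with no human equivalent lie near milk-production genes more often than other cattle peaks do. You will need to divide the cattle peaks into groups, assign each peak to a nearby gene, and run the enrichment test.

Most people would run liftOver and test whatever comes back unmapped. However, liftOver can miss peaks that a multispecies alignment places. Your test group could then contain sequence shared with humans, and any enrichment would describe that mixture. Build the group as follows.

1. Obtain cattle-to-human chains and an Ensembl EPO alignment containing both species. Match their assemblies to your peaks so that all coordinates refer to the same sequence.

2. Run liftOver with minMatch 0.1. This permissive setting asks only that 10% of a peak's bases map.

3. Query the same peaks against EPO. Accept a peak if at least one base aligns to a human base, since a gap provides no counterpart.

4. Pool the successes and call a peak non-alignable only when both sources fail. This step matters most, because it decides which peaks enter the test. The group's share is 1 − (A + B − C)/N, where A and B are each source's successes, C is their shared successes, and N is all cattle peaks.

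5. Check the added placements, whose accuracy is unproven. Take a few hundred liftOver failures and some successes, and require 10% aligned in both sources so that the cutoffs are equal. Keep the pooled set if many failures map with matching flanking genes and shared placements agree. Use liftOver alone if few map, and tighten the cutoff if placements conflict or break gene order. If you cannot run this check, pool the sources and mark single-source placements uncertain.

6. Call a placed peak conserved if its mapped region overlaps a human peak by at least one base. Keep the other placed peaks in their own group, because they have human sequence but no human peak.

7. Assign genes and run the milk-gene enrichment test on the non-alignable group, using the alignable peaks for comparison.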